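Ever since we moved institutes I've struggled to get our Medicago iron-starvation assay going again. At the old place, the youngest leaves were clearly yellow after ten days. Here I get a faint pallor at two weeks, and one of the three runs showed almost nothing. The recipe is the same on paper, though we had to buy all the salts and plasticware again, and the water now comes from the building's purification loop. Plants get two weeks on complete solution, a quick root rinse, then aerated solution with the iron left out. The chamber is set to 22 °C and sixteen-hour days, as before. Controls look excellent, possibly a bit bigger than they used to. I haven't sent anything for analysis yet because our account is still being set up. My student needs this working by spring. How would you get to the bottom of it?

My bet is trace iron from the new salts or water, followed by carryover from pretreatment. I'd run these side by side, with your current method and fed controls:

1. Use ultrapure water from another source to test the loop.
2. Use high-purity or old-lab major salts to test the new ones.
3. Pretreat for one week on 10 to 20 µM iron, then wash roots for five minutes in 1 mM EDTA and rinse, to test carryover.
4. Combine all three in acid-washed tubs with new air lines and no airstones.

Score the youngest leaves at day ten and adopt the simplest change that works. Measure the light too, since dimmer lamps soften chlorosis, and save water and solutions for later analysis. If yellowing stays weak, try 100 to 300 µM ferrozine to trap residual iron. If the new tubs are smaller, also try fewer plants in each. Crowding keeps iron-starved Arabidopsis greener, probably by limiting manganese and zinc uptake, though Medicago may differ.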